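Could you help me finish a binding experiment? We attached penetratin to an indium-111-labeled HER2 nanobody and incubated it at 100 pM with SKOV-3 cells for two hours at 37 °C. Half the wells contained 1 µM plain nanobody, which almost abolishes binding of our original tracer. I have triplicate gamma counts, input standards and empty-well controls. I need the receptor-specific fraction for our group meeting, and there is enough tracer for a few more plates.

Spend that tracer on HER2-negative cells, both with and without blocker. Plain nanobody can reduce a penetratin conjugate's receptor-independent binding, however cleanly it behaves against your original tracer. Total minus blocked could therefore overstate specificity, and empty wells cannot expose something that happens on cells.

Here is my plan.

1. Plate SKOV-3 beside a negative line, ideally its HER2 knockout, at equal cell amounts. Give both your existing blocked and unblocked treatments.
2. Put the original tracer through those four conditions too, expecting very little binding to the negative line.
3. Collect surface activity with a cold acid wash, count internalized activity separately, and convert to percent of input.
4. Subtract the negative line's blocking drop from the SKOV-3 drop. Divide by unblocked SKOV-3 binding to get your fraction, carrying all four uncertainties through.
5. Check that the blocked values agree. If SKOV-3 stays higher, suspect incomplete competition or unequal backgrounds, titrate blocker on both, and present an approximate figure.

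This adjustment rests on sparse evidence and has not been validated, so show all four values. If the meeting comes first, label your current result "blockable binding."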